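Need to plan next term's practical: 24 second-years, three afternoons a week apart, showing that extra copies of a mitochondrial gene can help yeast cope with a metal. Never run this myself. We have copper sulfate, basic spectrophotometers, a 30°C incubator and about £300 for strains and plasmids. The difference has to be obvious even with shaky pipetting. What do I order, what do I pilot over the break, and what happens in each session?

Try extra YAH1, a nuclear gene encoding mitochondrial ferredoxin, whose iron-sulfur cluster copper damages. Use BY4741, where a defect in the respiratory regulator Hap1 makes rescue visible. W303 can hide it, and sod2Δ reverses it.

Order BY4741 from Euroscarf and uracil dropout glucose medium. Request high-copy pCM190-YAH1 and empty vector from a yeast lab now, since custom cloning could swallow your budget.

Over the break, test both transformants without doxycycline in 0 and 0.4 to 1.2 mM copper sulfate. Start liquid cultures at OD600 0.1 and read after 16 to 20 hours at 30°C, ideally shaken. Choose a dose giving a threefold density difference twice. Tenfold spot dilutions forgive shaky pipetting, so pilot those too, using plates as old as the class's will be, though rescue on agar is less certain.

In session one, twelve pairs streak your transformants and make predictions. Refrigerate plates after three days at 30°C. In session two, they inoculate media with and without copper from fresh starters you prepare. Refrigerate cultures at your piloted endpoint, before controls catch up. In session three, they resuspend, read OD600 and pool results.

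The pilot may disappoint, so request backup materials too. Extra MRS3, encoding a mitochondrial iron importer, helps rescue ccc1Δ yeast: test spots on 0, 1, 3, 5 and 7 mM fresh ferrous ammonium sulfate. Or use high-copy CUP1 in a cup1Δ strain, testing 0.025 to 1 mM copper sulfate. You lose the mitochondrial angle but get a large dosage effect.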